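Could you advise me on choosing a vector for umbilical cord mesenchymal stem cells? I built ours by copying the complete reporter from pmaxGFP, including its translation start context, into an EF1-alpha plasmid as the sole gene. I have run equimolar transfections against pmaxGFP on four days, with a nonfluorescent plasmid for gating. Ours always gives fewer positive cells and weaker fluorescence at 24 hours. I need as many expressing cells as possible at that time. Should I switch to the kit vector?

Percent positive rises with signal per cell, so a kit control can look unfairly good when its competitor carries a dimmer GFP, even a closely related one. You copied the control's own reporter and start context, however, and both plasmids express it alone. That source of bias is absent, so you need no additional reporter construct. Divide your vector's percentage by the control's for each day, repeat this for intensity, and summarize the ratios as usual. The consistent shortfall reflects the vectors themselves. For expression at 24 hours, switch to the kit vector.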